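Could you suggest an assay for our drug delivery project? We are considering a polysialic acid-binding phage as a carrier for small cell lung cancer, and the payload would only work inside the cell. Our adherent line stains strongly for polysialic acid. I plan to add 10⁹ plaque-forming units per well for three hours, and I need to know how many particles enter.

Clear the surface by competition first, or bound carrier will count as delivered. Acid can injure cells without releasing all the phage, and proteases leave some infectious. After rinsing, apply fresh medium containing 1 mg/mL polysialic acid three times, for five minutes each at 37 °C, then wash five times in PBS. Titer lysed cells and subtract the titer of identically handled, unlysed cells, which should be far lower. Support across cell lines is thin, so confirm that your cells strip to background after loading at 4 °C.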